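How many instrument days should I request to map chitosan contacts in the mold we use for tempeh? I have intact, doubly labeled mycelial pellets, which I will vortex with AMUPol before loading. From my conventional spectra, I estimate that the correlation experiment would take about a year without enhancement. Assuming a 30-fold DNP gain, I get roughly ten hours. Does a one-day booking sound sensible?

Best answer: That estimate is only plausible if you grind the pellets. Mixing alone can leave the gain near 1 regardless of duration, probably because the radical cannot get into the wall. That would erase your 900-fold time saving. Grind about 5 mg for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Evidence across species is thin, so measure the microwave on/off ratio, ε, on the wall peaks at 99–105 ppm before booking. Then multiply your ten hours by (30/ε)².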